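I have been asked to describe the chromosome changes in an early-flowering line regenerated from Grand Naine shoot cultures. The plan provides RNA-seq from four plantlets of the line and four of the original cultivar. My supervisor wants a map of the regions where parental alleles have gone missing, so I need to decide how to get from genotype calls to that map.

My reflex is to trust only what all four plantlets share. But that assumes they have one genotype, and a banana line from culture can be mixed, both between plants and inside them. A loss present in most of the line would drop off my map because one sample kept the alleles. Agreement would suit me if I wanted point markers.

So I need four maps. I will start with sites heterozygous in every parent sample, with depth above 10 and more than five reads per called allele. For each plantlet I will plot the newly homozygous sites by position, keeping any run across neighboring genes. Such runs are probably one-copy deletions, though recombination could produce them too, so my legend will say "allele loss."

Four plantlets cannot tell me how common a run is. Nor can roots speak for a whole plant, since they can lose an allele that leaves and stems still hold at a reduced level. I will request root DNA from about 50 plantlets, several organs from three plants, and matching parent tissue.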